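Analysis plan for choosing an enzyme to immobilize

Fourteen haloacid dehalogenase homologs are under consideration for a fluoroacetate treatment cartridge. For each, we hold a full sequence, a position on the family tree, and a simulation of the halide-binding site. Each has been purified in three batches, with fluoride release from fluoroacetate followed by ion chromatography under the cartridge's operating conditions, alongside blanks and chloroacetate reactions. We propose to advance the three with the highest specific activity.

We will rank the enzymes by measured specific activity, as proposed. Selection becomes difficult when defluorination must be predicted for untested homologs. In that case, pocket compactness and ancestry are unreliable, and a classifier using whole sequences is better supported because residues outside the active site contribute. All fourteen candidates here have been assayed on the target compound. Any effect of those residues is already included in the rates, so no prediction is needed.

1. We will convert peak areas to fluoride concentrations using standards in the reaction buffer, and confirm that fluoride is resolved from glycolate and remaining substrate.
2. We will fit a straight line to the initial portion of each progress curve, using points below roughly 10% conversion, and subtract the slope of the matching blank.
3. We will multiply the corrected slope by the reaction volume and divide by the mass of protein, reporting micromoles of fluoride per minute per milligram. Protein must be quantified consistently, because any error passes directly into the ranking.
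4. We will treat purification batches as the independent replicates and report all three values, their mean and a 95% confidence interval.
5. We will report rates indistinguishable from the blank as below detection. Where chloroacetate was hydrolyzed, the enzyme will be recorded as showing dechlorination only. Where neither substrate reacted, the preparation will be flagged as possibly inactive.
6. We will advance the three highest means. If third and fourth place cannot be distinguished given batch variation, purification yield will break the tie.
7. We will measure activity again after immobilization, since attachment can change it.

The simulations and tree will be descriptive and will not alter the order. Conclusions will cover these fourteen enzymes acting on fluoroacetate, and any other fluorinated pollutant will require its own assay.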